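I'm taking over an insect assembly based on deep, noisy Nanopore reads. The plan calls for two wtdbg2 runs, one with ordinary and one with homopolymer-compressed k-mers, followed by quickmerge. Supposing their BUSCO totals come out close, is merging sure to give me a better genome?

Most people would keep the higher scorer, which can throw away genes and joins found only in the other run. But no, merging isn't sure to help, as the gain is known from just one aphid.

I'll compare BUSCO identifiers and align the drafts first. If they contribute different sequence or joins, I'll merge with the more complete one as query. After identical polishing, I'll keep the merge only if it beats the best single assembly, with low duplication and read-supported joins. Otherwise, I'll use that single assembly.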